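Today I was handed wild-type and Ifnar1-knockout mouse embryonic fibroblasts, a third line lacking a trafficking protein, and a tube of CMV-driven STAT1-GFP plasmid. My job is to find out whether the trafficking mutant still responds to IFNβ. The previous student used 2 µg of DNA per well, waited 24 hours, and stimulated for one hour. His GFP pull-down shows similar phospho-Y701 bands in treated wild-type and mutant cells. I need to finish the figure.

Those matching bands could mean that the mutant is fine, but I could also get them from a broken pathway. Transient overexpression can be enough to put phosphate on STAT1 Y701 without the type I receptor. GFP beads would not help, since the fusion itself would carry that signal.

The most informative missing samples are untreated cells and the Ifnar1 knockout. I cannot assume that either will be blank. The evidence for this background is sparse and mostly qualitative, and STAT1-GFP can be properly interferon-dependent in human U3A and Huh-7 replicon cells. With that difference unexplained, I have to check our fibroblasts directly.

First, I'll give all three lines IFNβ or vehicle without any transfection and blot endogenous STAT1. That will be the main panel.

Second, if the figure still needs the fusion, I'll try 2, 0.5 and 0.1 µg of plasmid in wild type and knockout, each with and without IFNβ. Empty vector will keep total DNA constant, and GFP-only and untransfected wells will run alongside.

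Third, I'll probe input lysates, measuring the larger fusion band separately from endogenous STAT1. The lower band is no clean control, because it can also become phosphorylated in transfected wild-type cultures.

Fourth, I'll compute induction as treated phospho/total over untreated phospho/total. I'll test the mutant at a dose near endogenous expression where wild type is well above one and the knockout is faint and near one. Reducing DNA is not a validated fix, so there may be no such dose.

Finally, I'll account for any resting bands. Those triggered by GFP alone and lost in the knockout point to secreted interferon. Those increasing with STAT1 plasmid and retained in the knockout point to overexpression. Both could contribute in wild type.

If the untransfected mutant responds poorly, I'll report a defect despite the old pull-down.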